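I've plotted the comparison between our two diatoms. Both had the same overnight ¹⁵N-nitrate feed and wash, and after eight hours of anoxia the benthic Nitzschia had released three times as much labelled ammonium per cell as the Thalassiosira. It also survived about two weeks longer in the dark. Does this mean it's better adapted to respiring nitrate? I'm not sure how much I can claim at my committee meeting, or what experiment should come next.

Not yet. You can tell your committee that Nitzschia released three times as much labelled ammonium per cell, consistent with dissimilatory nitrate reduction to ammonium, and survived darkness longer. It may simply be larger or have a bigger or more heavily labelled nitrate store, and its survival could reflect carbon reserves or lower maintenance costs. One species per habitat also can't establish adaptation.

I'd proceed in this order:

1. Before the meeting, replot per unit biovolume or cell carbon, since size alone could explain a threefold difference.

2. Measure the starting intracellular nitrate pool and its enrichment, using frozen pellets if you have them. Old nitrate in the cells dilutes the tracer, so the same feed may label two species differently. Divide each one's labelled ammonium by its store's ¹⁵N fraction, then compare with pool size. This shows whether Nitzschia converted a larger fraction or just had more label available.

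3. Repeat with triplicate vials at 0, 1, 2, 4, 8 and 24 hours, following intracellular nitrate, nitrite and labelled ammonium. Thalassiosira may have run out early. Once corrected for that batch's starting enrichment, ammonium production matching nitrate loss supports respiration, whereas an excess suggests breakdown of protein labelled overnight.

4. Compare survival of nitrate-loaded and nitrate-free cells of both species in oxic and anoxic darkness, scoring regrowth by dilution series. Grow the nitrate-free cells on ammonium so they aren't nitrogen starved.

The last is the experiment to pitch. If stored nitrate extends survival specifically under anoxia, and more so in Nitzschia, you have a much stronger case.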